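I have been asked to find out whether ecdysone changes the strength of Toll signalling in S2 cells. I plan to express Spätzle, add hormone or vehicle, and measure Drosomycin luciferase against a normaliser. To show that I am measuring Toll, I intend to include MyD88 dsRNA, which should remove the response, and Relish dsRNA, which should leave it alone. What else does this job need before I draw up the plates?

The weak spot is that I am counting on the Relish wells to stay bright. Relish is the NF-κB factor of the Imd pathway, yet there is an S2 stock, and perhaps more than one, in which silencing it reduces Spätzle-driven Drosomycin luciferase while silencing Imd has no effect. If ours behaves that way, I could reject a sound assay or credit a hormone effect to Imd signalling. My negative control should therefore be Imd dsRNA, with MyD88 dsRNA still there to block the response.

Labs get different answers with Relish, so I need a pilot in our cells.

1. I will use 96-well plates at 26°C, with 0.4 μg dsRNA per 1.2×10^5 cells.
2. I will set up GFP, Relish, MyD88 and Imd dsRNAs in triplicate, with and without the Spätzle plasmid. The dsRNA goes in together with the plasmids, including reporter and normaliser, and I read at 48 h.
3. In parallel wells lacking Spätzle, I will stimulate an Attacin A reporter for 4 h with heat-killed E. coli. Both Relish and Imd dsRNAs must suppress it, since a dud dsRNA would also look like a perfect negative control.
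4. Against GFP, I need MyD88 dsRNA to block Drosomycin induction and Imd dsRNA to spare it.
5. Only then will I compare normalised Drosomycin signals for Relish and GFP in the Spätzle wells. A drop disqualifies Relish as a negative control, and no change means it is usable.

I cannot assume that hormone-treated cells follow the same pattern, so I will run the pilot in both ecdysone and vehicle. Whatever Relish does, I will not take a fall in those wells alone as evidence that ecdysone works through Imd. I am making Imd dsRNA first and laying out both treatment arms with GFP, MyD88 and Imd controls.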